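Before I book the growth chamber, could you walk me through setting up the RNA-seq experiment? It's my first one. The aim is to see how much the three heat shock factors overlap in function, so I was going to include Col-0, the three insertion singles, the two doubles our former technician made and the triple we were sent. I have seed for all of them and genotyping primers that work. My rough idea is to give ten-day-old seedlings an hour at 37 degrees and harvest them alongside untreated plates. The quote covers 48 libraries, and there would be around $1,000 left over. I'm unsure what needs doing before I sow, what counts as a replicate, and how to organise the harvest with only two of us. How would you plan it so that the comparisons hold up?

I'd run three independent replicates of your seven genotypes under both conditions, which takes 42 libraries. The missing third double would fill the other six and complete the comparisons, but takes two generations to recover from a backcross of the triple. If you can't wait, add a fourth replicate of Col-0 and the triple, and reserve two libraries for failures.

Before sowing, genotype every line and check by RT-PCR on heated seedlings that the full transcripts are absent. Confirm the triple's accession and that its alleles match yours. I'd spend the spare money on roughly 20 to 30 times genome coverage of each of the six mutants, starting with the triple and doubles if it won't stretch, because insertion lines can hide extra inserts and duplications that alter expression. A clean result for one line doesn't clear its relatives, which can look alike and give the same genotyping bands yet differ beside a shared insertion. Sample the seed lots you will use and plot read depth for several hundred kilobases on either side of each insertion. A homozygous duplication doubles the depth, and I'd replace any line carrying a large one. If the seed lots differ much in age, bulk them together first. Then pilot the treatment, checking HSP101 induction by qPCR.

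A replicate is a pool of about 20 seedlings from its own plate, with each replicate sown and heated on a different day. Include every genotype and both treatments in each full run, stratify for three days and randomise plate positions.

Treat at the same time of day, staggering pairs of heated and control plates by three minutes so that each gets exactly an hour. Match their lighting and handling, avoid stacking, and put a probe in a dummy plate, since agar warms slowly. One of you times and fetches while the other freezes seedlings in prelabelled tubes within a minute. Freeze a complete fourth run for the extras and backups.

Extract one replicate at a time, including DNase, and have the libraries prepared together, with about 20 million stranded mRNA reads each. In DESeq2, fit run, genotype, treatment and the genotype by treatment interaction. Overlapping function shows as heat responses that survive in the singles but fail in the doubles or triple, so test those interactions directly instead of comparing gene lists.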